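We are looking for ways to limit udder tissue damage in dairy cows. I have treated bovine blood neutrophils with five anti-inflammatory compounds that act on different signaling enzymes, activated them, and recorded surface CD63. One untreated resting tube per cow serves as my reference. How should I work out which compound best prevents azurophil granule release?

Repeat the assay and measure myeloperoxidase in the supernatants. Other vesicles carry CD63 too, so some inhibitors may leave around half the staining despite abolishing release, while others suppress both together. Include a resting tube for every compound, because interfering with kinases can lower baseline CD63 and mimic inhibition.

Within each cow, divide each compound's stimulated-minus-resting difference by the vehicle's, subtract that ratio from one, and multiply by 100. Rank nontoxic compounds on myeloperoxidase, averaging at least three cows. This advice rests on limited mouse evidence, so score CD63 alongside to check agreement.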